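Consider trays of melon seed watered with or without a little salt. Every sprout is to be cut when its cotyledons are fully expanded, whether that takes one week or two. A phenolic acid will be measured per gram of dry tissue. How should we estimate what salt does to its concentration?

A tray supplies early tissue at concentration E and late tissue at concentration L. If the late tissue makes up a fraction w of the dry mass, grinding everything together gives

P = (1 − w)E + wL.

Let salt change these quantities by ΔE, ΔL and Δw, and write w′ = w + Δw. Subtracting the control gives

ΔP = (1 − w′)ΔE + w′ΔL + Δw(L − E).

The last term survives even when neither group's chemistry changes. It matters in melon because salt can raise w, and L averages about 4E for hydroxycinnamic acids and E/4 for hydroxybenzoic acids. With L = 4E, that term is 3EΔw. The first two terms also merge responses that can differ.

One value of ΔP cannot distinguish these contributions, so E, L and w need their own measurements. This argument is algebraic, and the two sampling schemes have yet to be compared experimentally.

Count, weigh and assay each tray's early and late picks separately. Model treatment, cohort and their interaction with a random tray effect, then report ΔE and ΔL alongside the shares and harvest days.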